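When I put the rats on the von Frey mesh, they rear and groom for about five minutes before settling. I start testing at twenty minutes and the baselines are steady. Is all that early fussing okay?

Yes, that's completely normal. Rats rear and groom when placed somewhere new, and settling within five minutes suggests they are comfortable with the setup. Twenty minutes is within the usual acclimation period of 15 to 30 minutes, and your steady baselines show that it is working.

Keep that interval the same across groups and test days. If a rat starts grooming again during testing, just wait until it is still and awake with all four paws on the mesh, since grooming or dozing can raise the apparent threshold.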